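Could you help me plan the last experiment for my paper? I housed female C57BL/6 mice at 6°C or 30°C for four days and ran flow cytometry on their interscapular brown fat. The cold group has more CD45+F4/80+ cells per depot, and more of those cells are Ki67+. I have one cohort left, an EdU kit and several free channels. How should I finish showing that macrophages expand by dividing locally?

Spend those channels on finding out which cells are cycling. Cold expands monocyte-derived dendritic cells, which also carry F4/80, so adding EdU to your present gate would repeat the ambiguity. Single-cell transcripts place proliferation mainly in dendritic cells, while the macrophages are probably recruited. That evidence covers one depot and time point without flow confirmation, so test it in your cohort.

Give EdU two hours before harvest on day four. Exclude eosinophils and monocytes, then define macrophages as CD64+MerTK+. Among the remainder, take CD11c+MHCII+ cells as dendritic cells, using CD11b and CD209a for the monocyte-derived subset. MHCII alone will fail because resident macrophages express it too.

Record each subset's count per depot and EdU+ fraction at both temperatures. Multiply its share of the F4/80+ gate by its labelled fraction, then divide by the pooled labelled fraction to get its contribution. Back-gate EdU+ events as a check.

Claim macrophage proliferation only if labelling rises with dendritic cells excluded. Until then, label both your counts and your Ki67 plots "F4/80+ myeloid cells".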